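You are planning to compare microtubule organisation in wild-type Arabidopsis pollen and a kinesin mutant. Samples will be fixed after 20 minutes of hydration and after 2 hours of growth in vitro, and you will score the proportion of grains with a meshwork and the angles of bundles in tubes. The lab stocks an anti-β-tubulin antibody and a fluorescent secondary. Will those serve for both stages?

Yes, ordinary immunostaining suits this comparison. The difficulty with Arabidopsis grains arises in live imaging, where fluorescent tubulin fusions are mostly diffuse and EB1 fusions fail to label microtubules. Live work calls for LAT52::mCherry-MBD, a MAP4 microtubule-binding domain reporter, with a local check for oryzalin-sensitive filaments because outcomes vary from lab to lab. Your samples will be fixed, however. The antibody detects the pollen's own tubulin and shows filaments in grains and tubes without any tagged protein.

1. Collect pollen from freshly opened flowers of both genotypes, grown side by side, and place it on the same batch of medium.
2. At 20 minutes and at 2 hours, fix samples in fresh paraformaldehyde in a microtubule-stabilising buffer, following your usual pollen protocol. Handle tubes gently, since they break easily.
3. Wash, partly digest the wall with cellulase and pectinase, and permeabilise with detergent so that the antibodies can enter.
4. Block, incubate with anti-β-tubulin, and wash. Add the fluorescent secondary, wash again, and mount in antifade medium.
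5. Carry a sample without primary antibody through the same steps. It will reveal wall autofluorescence and any nonspecific binding of the secondary.
6. Collect confocal stacks with identical settings for both genotypes. Use the wild type to confirm that each batch has stained properly, looking for filaments in grains and long bundles in tube shanks.
7. Code the images so that the scorer cannot tell the genotype. Count grains with a meshwork, measure bundle angles against the tube axis, and repeat with independent plants.

Both measurements compare populations at set times, so neither requires following a living cell, and crossing a reporter into the mutant would only add months. Go ahead with the antibody you have.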